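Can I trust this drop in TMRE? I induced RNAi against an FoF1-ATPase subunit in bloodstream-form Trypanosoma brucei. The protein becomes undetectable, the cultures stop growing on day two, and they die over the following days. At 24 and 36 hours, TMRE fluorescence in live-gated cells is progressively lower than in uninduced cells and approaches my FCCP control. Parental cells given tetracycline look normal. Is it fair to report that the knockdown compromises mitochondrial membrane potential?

Data like these arise when too little ATPase remains to sustain the potential, so the mitochondrion depolarizes and the cells later die. Trouble comes with partial knockdowns that keep growing. There, spare enzyme capacity can keep TMRE normal, and you would look for increased sensitivity to the ADP/ATP carrier inhibitor carboxyatractyloside. Your cultures arrest on day two, so that reserve is already exhausted, and a drug screen requiring growth would not suit them anyway. Report the early, live-gated TMRE measurements alongside your uninduced and FCCP controls. Your reading is sound.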